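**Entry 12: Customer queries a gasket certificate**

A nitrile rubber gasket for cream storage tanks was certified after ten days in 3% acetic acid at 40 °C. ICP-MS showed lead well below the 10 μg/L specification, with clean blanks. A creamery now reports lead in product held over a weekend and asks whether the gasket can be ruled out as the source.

The usual response is to repeat the acid test, but acid is not reliably the worst case for elastomers. Some release far more lead or nickel into 50% ethanol, the dairy simulant, and for lead the gap can exceed a hundredfold. The gasket therefore remains a suspect.

Soak separate fresh pieces in 3% acetic acid and in 50% ethanol for ten days at 40 °C, using 2 mL per cm², with replicates and blanks for both. Compare each element's higher result with its limit, and confirm any failure in cream.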